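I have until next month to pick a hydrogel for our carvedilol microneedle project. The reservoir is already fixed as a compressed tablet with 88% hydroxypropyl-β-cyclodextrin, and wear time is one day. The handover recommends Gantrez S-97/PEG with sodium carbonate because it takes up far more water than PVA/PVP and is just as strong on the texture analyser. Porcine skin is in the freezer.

Water uptake does not persuade me, since extra swelling need not deliver extra drug. Nor does the analyser, which only sees dry needles. My first requirement is complete withdrawal after a day under our tablet, and this much cyclodextrin can make Gantrez/PEG tips stay behind.

PVA/PVP is therefore my default. I will dissolve, by weight, 15% PVA of 85–124 kDa, 10% PVP of 58 kDa and 1.5% citric acid in water. Once cast and dry, it needs three hours at 130 °C.

Its advantage rests on little evidence, so both materials must face our reservoir in thawed skin for 24 hours. Each also needs a matched glucose tablet. Glucose resembles cyclodextrin's building blocks without forming inclusion complexes, and it is not known to cause this breakage. Failures there would make me question my cure, the swelling or my removal technique.

At takedown, nothing gets wiped until I have viewed the pores and needles magnified. I will log the share of tips missing from each array. A gel that fails specifically with cyclodextrin is out, whatever its carvedilol delivery.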